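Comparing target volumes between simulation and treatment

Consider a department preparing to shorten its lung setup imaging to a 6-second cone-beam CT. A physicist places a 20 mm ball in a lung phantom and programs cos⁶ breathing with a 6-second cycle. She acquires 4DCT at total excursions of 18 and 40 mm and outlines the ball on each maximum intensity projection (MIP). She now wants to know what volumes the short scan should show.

Predict the full MIP volume for the smaller excursion, but only about 1.2 times the stationary ball for the larger. With motion that lingers at exhale, the visible envelope fails suddenly as travel grows.

First halve each excursion to obtain the amplitude A, here 0.9 and 2.0 cm. For diameter d, the stationary volume is πd³/6, or 4.2 cc. Motion adds πd²A/2, giving envelopes near 10 and 17 cc. A ball this size keeps its envelope at amplitudes up to 1.0 cm. At 1.5 cm and beyond, its contour stays around 5 cc, at most two-fifths of the MIP. Intermediate amplitudes require measurement.

Merely subtracting a faint inhale tail can overestimate the larger excursion's contour nearly twofold. Most of the path is seen from so few angles that it reconstructs as dim smears, while the exhale remnant looks convincingly dense.

To verify, contour at −600 HU, clean up artifacts in a fixed lung window and register on the phantom body. A 60-second acquisition should recover the missing path.

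Support is limited to periodic phantom motion, one diameter and one scanner model. Elsewhere, locate the transition by stepping through amplitudes.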